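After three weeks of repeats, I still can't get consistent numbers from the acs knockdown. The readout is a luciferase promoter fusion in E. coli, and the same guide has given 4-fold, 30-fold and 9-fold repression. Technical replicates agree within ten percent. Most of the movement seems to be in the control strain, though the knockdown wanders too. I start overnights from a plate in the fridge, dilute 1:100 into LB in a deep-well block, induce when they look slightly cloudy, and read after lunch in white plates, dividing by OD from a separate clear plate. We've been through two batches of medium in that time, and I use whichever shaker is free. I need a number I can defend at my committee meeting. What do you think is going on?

My best bet is that you're reading at different growth stages. The acs promoter depends on cAMP-CRP and climbs steeply as LB cultures approach stationary phase, so a small shift in timing can move your control severalfold while the knockdown stays low. Your tight technical replicates also point to the cultures as the source.

In order, I'd fix these:

- Harvest at a measured OD, since "after lunch" lands on a different part of that climb each day.
- Induce at a fixed point, ideally at dilution. Existing luciferase has to decay or dilute out, so variable induction could explain the wandering knockdown. Start 16-hour overnights from fresh colonies.
- Keep aeration constant, because it changes acetate metabolism and growth. Use one shaker, a breathable seal and 0.5 mL per 2 mL well.
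- Stick to one batch of LB, since its carbon content varies.

To check, run one time course with both strains, reading light and OD every 30 to 45 minutes from OD 0.1 into stationary phase. Split the same overnights across both shakers, and both media if you still have them. Plot light/OD against OD. If the curves overlap and the fold repression sweeps through your earlier values, timing explains it. If they separate, you'll see whether shaker or medium matters.

If your inducer is arabinose, also run both strains without it, since it may lower acs expression through catabolite repression. If leaky dCas9 expression already gives good knockdown, leave it out.

Include a strain without the reporter, because a knockdown near background makes the ratio unstable. Leave empty wells between bright and dim samples, dilute dense cultures for OD, and keep the delay before reading constant, as luciferase needs oxygen.

Then choose a window where the ratio is steady and both signals clear background, and repeat on three or four separate days with a non-targeting control alongside. Report the geometric mean and 95% confidence interval, showing each day's point. If there's no steady window, present the curves and confirm by RT-qPCR at a fixed OD.

If the meeting comes first, you can defend repression of at least fourfold in all three runs.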